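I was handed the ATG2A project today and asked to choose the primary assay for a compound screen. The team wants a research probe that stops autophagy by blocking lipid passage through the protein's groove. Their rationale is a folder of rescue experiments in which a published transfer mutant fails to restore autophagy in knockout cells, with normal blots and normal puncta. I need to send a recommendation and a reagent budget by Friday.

The screen assumes that lost transfer explains the failed rescue. But ATG2A also tethers, and those puncta cannot tell me whether the mutant catches a second membrane. Evidence that such mutants tether badly is slight and purely in vitro, so I should check ours.

I will budget first for titrating both purified proteins in a bead-based liposome capture assay, with a no-protein blank. If capture holds while transfer fails under matching conditions, our rationale stands. Otherwise, I will explain that transfer may still matter, but this mutant cannot establish it.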